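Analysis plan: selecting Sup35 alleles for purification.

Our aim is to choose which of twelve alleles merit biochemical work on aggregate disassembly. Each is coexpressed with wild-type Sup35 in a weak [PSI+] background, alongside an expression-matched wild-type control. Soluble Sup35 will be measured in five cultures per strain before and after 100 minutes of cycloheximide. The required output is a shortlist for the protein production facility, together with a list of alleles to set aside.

The background is a weak variant, whose aggregates should keep depleting soluble Sup35 once translation stops. Shortlisting only alleles that increase it would discard those whose extra release just offsets depletion.

We will therefore calculate each culture's after/before ratio and add a parallel cycloheximide arm containing 3 mM guanidine hydrochloride to inhibit Hsp104. An allele advances if its ratio exceeds the wild-type ratio and guanidine restores its decline, with statistical support for both. Exceeding 1 is unnecessary. Negative alleles will be retested at a higher mutant dose before being set aside.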